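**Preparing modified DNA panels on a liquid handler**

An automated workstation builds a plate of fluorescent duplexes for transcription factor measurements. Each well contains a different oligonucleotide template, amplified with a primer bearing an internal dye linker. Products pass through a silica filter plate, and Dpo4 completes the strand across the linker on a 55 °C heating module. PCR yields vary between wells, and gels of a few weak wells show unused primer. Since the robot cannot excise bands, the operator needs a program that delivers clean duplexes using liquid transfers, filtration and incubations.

The essential feature of the program is a purification between fill-in and primer digestion. Simply cooling the module and dispensing Exonuclease I leaves primers, dNTPs and active Dpo4 together at 37 °C. Short matches between primers become more stable at that temperature, and extension can turn them into dimers before digestion is complete. Being double-stranded, these survive the nuclease and may be recovered on silica along with the product. A short heating step is no remedy, because Dpo4 tolerates heat.

1. Examine the PCR products by denaturing PAGE with a sensitive stain. Treat every untested well as containing primer, even after filtration.
2. As soon as the 55 °C incubation ends, bind the reactions to a fresh silica plate, wash and elute. Do not let them cool in a queue. Any primer that carries through now lacks the polymerase and dNTPs needed for extension. Only wells with undetectable primer may omit this step, so a uniform program should include it throughout.
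3. Supply magnesium by adding ThermoPol buffer to the eluates at 1X.
4. Dispense Thermolabile Exonuclease I at 0.5 µl per 100 µl of cooled sample, and hold at 37 °C for 4 minutes.
5. Park the plate on ice or an ice-cold block until the module reaches 80 °C, then heat for 1 minute.
6. Purify once more, washing twice and eluting in 10 mM Tris-HCl, pH 8.0.
7. Run aliquots taken before and after digestion on native and denaturing gels. A new band between primer and product suggests dimers. Extra nuclease is unlikely to help, so remake or gel-purify that sample.

The underlying observations are qualitative and come from a single laboratory. Risk probably varies with primer concentration and complementarity, so include weak wells when validating the program. Products amplified from plasmids still require gel extraction, since Exonuclease I leaves plasmid intact.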